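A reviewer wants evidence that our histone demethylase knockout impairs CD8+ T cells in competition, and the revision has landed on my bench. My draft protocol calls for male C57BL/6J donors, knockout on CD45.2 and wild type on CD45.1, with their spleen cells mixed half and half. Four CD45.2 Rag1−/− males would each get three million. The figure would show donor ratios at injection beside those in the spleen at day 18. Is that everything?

The figure needs another arm. Under these conditions, normal CD45.2 CD8+ cells already lose to CD45.1 cells by severalfold, while CD4+ T and B cells don't budge. I could end up publishing that as our phenotype.

I'll give four more males wild-type littermate cells plus the same CD45.1 preparation, on the same day and at the same dose. I can't predict our exact baseline, so no borrowed number will do. I'll divide each CD8+ harvest ratio by its input ratio and test the knockout arm against the littermate arm on a log scale.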